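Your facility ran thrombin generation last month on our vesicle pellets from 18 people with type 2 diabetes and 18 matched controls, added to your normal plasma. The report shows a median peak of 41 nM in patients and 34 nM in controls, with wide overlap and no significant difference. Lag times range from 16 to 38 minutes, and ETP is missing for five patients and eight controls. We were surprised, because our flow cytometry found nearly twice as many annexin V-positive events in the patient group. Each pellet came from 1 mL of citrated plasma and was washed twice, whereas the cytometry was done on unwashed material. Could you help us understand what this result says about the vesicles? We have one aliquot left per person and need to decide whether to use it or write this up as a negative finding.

I wouldn't write this up as negative yet, or thaw the last aliquots. The result shows no detectable difference in the washed pellets under these conditions, but with 18 per group and wide scatter, a real difference could have been missed. A confidence interval for the patient-to-control peak ratio will show how large.

The long lags and missing ETPs suggest that the assay was working near its lower limit. If vesicles were the only trigger, the likely reason is that tissue factor pathway inhibitor (TFPI) in our plasma damped their weak signal, making curves late and poorly repeatable. ETP is usually missing because the curve hasn't returned to baseline, so those values aren't zeros, and analysing only the remainder would bias the comparison. Unfinished curves also overestimate peak, because the alpha-2-macroglobulin correction is missing. We should first review the raw curves, blanks and trigger conditions, and check that late peaks were captured.

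The cytometry needn't conflict with this. Two washes can lose a large and variable share of vesicles, so the methods saw different material. Annexin V also reports phosphatidylserine, which supports thrombin generation, whereas without an added trigger the onset depends on scarce tissue factor or contact activation. Finally, unwashed counts can include lipoproteins, often raised in diabetes, so check your EDTA and detergent controls and whether counts track triglycerides.

I'd pilot on spare donor plasma, counting vesicles after zero, one and two washes to measure recovery. Then titrate the pellets into vesicle-depleted plasma preincubated with inhibitory anti-TFPI antibodies (starting at 100 µg/mL, 15 minutes at 37 °C), reading for 90 minutes. Omit phospholipid and corn trypsin inhibitor, use plasma from low-contact-activation tubes and check that treated blanks stay flat. This measures overall vesicle activity with a natural brake removed, though it may not separate your groups. Alternatively, untreated plasma with 1 pM tissue factor and no added phospholipid makes vesicle lipid the limiting component, which is closer to what your cytometry measures.

If the chosen format gives complete, dose-dependent curves above blank, with repeat preparations agreeing within about 15%, use the final aliquots. Balance patients and controls across plates, choose peak as the primary outcome, and keep a little of each suspension for counting.

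If your hypothesis is specifically about tissue factor, spend them instead on a factor Xa generation assay with a tissue factor blocking antibody. If the pilot fails, keep them frozen and report the present comparison as inconclusive, with the confidence interval and missing ETPs stated.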